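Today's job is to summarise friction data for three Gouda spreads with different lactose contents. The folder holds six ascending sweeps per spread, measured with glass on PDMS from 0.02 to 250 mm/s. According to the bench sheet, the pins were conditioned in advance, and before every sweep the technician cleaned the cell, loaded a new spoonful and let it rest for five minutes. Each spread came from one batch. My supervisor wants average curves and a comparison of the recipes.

I would normally average all six traces, so let me think about whether anything prevents that. Pooling goes wrong for spreads when several sweeps are run on the same portion. The first pass appears to coalesce droplets and leave fat on the surfaces, and the following passes then read low by a margin that varies between recipes. Only the first pass comes close to describing the intact food.

The bench sheet settles it. Every sweep began with a clean cell and a new spoonful, so all six are first passes. None inherited a sheared sample from the one before. I can use them all, and there is no reason to throw out the earliest file, because the pins were already conditioned.

Here is my order of work.

1. I will plot the eighteen raw traces and check for acquisition faults, such as an unsteady normal load. I will note any local dips before smoothing, since a spread can change even during a single pass.

2. I will confirm that the traces share the same speed points, interpolating on log speed if they do not.

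3. For each spread, I will add the six friction coefficients at each speed and divide by six, then calculate their sample standard deviation.

4. I will draw the three mean curves against a logarithmic speed axis, with bands of one standard deviation.

5. I will tabulate friction at the boundary peak and at 5, 50 and 150 mm/s, speeds I am fixing now. These lie in the range suggested for eating, and a gap seen only at very low speed might go unnoticed in the mouth.

6. I will state in the caption that the bands describe six portions from one batch, so they say nothing about variation between batches.

The plain average of six is what my supervisor will get.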